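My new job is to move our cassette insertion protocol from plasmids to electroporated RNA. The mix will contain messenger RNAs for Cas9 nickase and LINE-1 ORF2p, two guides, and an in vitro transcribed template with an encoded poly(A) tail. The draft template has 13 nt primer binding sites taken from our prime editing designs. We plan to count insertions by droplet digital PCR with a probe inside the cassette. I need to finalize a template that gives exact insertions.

Those short sites worry me, and the droplets will count flawed insertions too. ORF2p is drawn to poly(A) and tolerates mismatches, so priming apparently strays onto the tail. I could get only half my first-strand junction reads clean while the opposite end tops 95%.

I will extend both sites to about 30 nt, hoping for roughly 80% without losing yield. Going to 50 nt risks fewer insertions. Support for these figures is narrow, so I will sequence each junction in independent electroporations and calculate its indel-free share of all quality-passing reads.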